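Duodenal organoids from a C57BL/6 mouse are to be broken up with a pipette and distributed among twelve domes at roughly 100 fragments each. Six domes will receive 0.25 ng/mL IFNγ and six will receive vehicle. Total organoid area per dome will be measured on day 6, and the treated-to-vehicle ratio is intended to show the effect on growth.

Write total area as F × E × A, where F is fragments seeded, E is the fraction establishing and A is mean organoid area. With equal seeding, the ratio becomes (E_treated / E_vehicle) × (A_treated / A_vehicle).

This isolates growth only when the first factor equals one. Immediate IFNγ lowers establishment of injured fragments in treated domes alone, so that factor cannot cancel. After 90 minutes of recovery, it is approximately one.

Therefore, keep all domes cytokine-free for at least 90 minutes before dosing, and report number and area separately. Withdraw IFNγ after four days, because five can deplete stem cells.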